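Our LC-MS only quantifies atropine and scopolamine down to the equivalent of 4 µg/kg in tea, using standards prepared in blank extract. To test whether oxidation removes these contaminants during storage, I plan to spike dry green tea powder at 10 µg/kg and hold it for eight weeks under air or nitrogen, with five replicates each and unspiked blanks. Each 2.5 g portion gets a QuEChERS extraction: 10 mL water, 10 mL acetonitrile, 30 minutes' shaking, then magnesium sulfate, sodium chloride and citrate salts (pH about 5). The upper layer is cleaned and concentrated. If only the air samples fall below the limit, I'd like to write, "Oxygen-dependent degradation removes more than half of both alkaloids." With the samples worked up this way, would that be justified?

The claim rests on the arithmetic that falling from 10 to below 4 µg/kg means losing more than 60%. If oxygen did remove that much, the air samples would fall below the limit while the nitrogen samples could remain measurable. What matters is whether a much smaller loss could produce the same pattern.

Native contamination is covered by the blanks, and ion suppression is largely covered by the standards in blank extract. Storage losses unrelated to oxygen should affect both arms. However, standards added to finished extract never pass through extraction or cleanup, so they do not correct for recovery.

That omission matters for these compounds. Atropine and scopolamine are bases with pKa values near 10 and 8, so both are almost entirely charged at pH 5. Salting out can still carry some into the acetonitrile, but a substantial share may remain in the discarded water, and cleanup may remove more. No recovery has been stated for either.

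If recovery were 50%, an intact spike would read 5 µg/kg. A loss of just 25% under air would give 3.75 µg/kg, putting only the air samples below the limit. All five replicates could agree, because they share the bias. Equal recovery would cancel in a ratio of two measured values, but here the air result is only an upper bound. Being below 4 demonstrates a loss of more than half only if the nitrogen samples read at least 8.

The sentence is therefore not justified by that pattern alone. Before starting storage, I would switch to an alkaline partition, kept brief to limit ester hydrolysis, and verify recovery of both alkaloids in tea spiked before extraction. The claim should then be made only if, for each alkaloid, the nitrogen result exceeds twice the air result or its upper bound, allowing for uncertainty.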